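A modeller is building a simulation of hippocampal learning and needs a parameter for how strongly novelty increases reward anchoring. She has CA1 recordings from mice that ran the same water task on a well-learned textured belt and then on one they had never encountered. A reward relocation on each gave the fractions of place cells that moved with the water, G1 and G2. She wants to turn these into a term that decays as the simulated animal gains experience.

Let the first belt give the baseline, G1 = B. The next adds novelty, N, and the effect of coming second, H. Assuming additivity, G2 − G1 = N + H, so subtraction cannot isolate N. H may be large, because second environments can stay mostly goal-referenced once familiar. Measure G3 on the second belt after matching the first belt's laps. With novelty gone, N ≈ G2 − G3 and H ≈ G3 − G1, provided time and repeated relocations contribute little. Only N should decay over that period. Evidence for H is sparse and inconsistent across laboratories, so estimate it locally.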